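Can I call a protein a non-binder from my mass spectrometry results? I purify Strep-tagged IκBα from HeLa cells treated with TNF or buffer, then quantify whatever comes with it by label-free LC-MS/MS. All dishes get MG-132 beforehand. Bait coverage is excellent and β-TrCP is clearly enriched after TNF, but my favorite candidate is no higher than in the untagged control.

Not yet. Whatever the detector, blocking proteasomes can weaken one interaction while improving your controls. With HMG CoA reductase, MG-132 can boost recovery of bait and Insig-1 yet reduce bound UBIAD1. Evidence is limited to that partner, so check yours directly. Use a drug-free time course to choose a brief TNF pulse that leaves some IκBα, and scale up the cells. Purify with and without TNF, each with and without MG-132, and compare background-subtracted candidate intensity divided by bait intensity. Meanwhile, report only "undetected under proteasome inhibition."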